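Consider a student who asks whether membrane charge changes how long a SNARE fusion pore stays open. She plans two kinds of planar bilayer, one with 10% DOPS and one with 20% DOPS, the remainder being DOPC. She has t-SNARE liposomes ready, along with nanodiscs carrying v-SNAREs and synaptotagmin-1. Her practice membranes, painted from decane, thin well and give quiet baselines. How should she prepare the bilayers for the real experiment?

She should paint them, just as she has been doing. Before you paint any membrane, ask whether every lipid dissolves in the solvent. Trouble comes with something like DPPS, whose saturated chains pack tightly and which dissolves poorly in decane. In that case you would dry the lipids onto the aperture from water and bring in the decane last. But look at her lipids. DOPS and DOPC both have unsaturated oleoyl chains, and her mixtures dissolve in decane. Drying her protein would add a risk and gain her nothing.

So she combines the chloroform stocks at each ratio, removes the chloroform and dissolves both films in decane at the same total concentration. She paints the aperture and watches the capacitance rise as the film thins. Next she fuses in the t-SNARE liposomes, washes out the excess and adds nanodiscs once the baseline is quiet. She keeps the buffers, voltage and protein batches the same for both compositions, and compares open times across several independent membranes of each.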